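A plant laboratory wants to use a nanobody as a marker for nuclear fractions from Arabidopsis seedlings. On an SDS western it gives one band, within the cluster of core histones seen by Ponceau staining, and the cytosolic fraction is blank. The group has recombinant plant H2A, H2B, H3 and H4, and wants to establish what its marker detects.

The band lies among proteins that both migrate closely and fold together. Consider how it forms.

1. SDS separates the subunits, but their zones can overlap.
2. Transfer deposits overlapping proteins on the same membrane patch.
3. Washing removes SDS, probably letting some partners reassociate before probing.

For partners A and B, therefore:

Signal = binding to A + binding to B + binding to reassembled AB.

Single-protein lanes eliminate the last term, so a dimer-specific nanobody leaves them all blank despite its clean extract band.

To restore that term, run H2A plus H2B, H3 plus H4, and all four beside the singles and extract. Use equimolar mixtures, hold each histone's load constant at about 0.5–1 µg, and retain the original gel conditions. A positive pair with negative components implies partner dependence.

This behavior is known from one nanobody, so test two predictions. A blotted histone should become reactive after an overlay with its soluble partner, but not with buffer. An ELISA should detect the assembled complex but neither subunit.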